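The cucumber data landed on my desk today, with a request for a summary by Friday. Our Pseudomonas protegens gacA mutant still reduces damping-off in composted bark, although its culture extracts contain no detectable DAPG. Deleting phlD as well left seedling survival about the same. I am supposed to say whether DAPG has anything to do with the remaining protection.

I can't exclude it yet. Both mutants may retain enough PhlABC activity to make DAPG from phloroglucinol in the pots. I need an in-frame phlA deletion in the gacA background, tested beside both strains in bark. I'll also feed all three phloroglucinol at 50 µg/mL in agar, with solvent and phloroglucinol-only controls, measuring inhibition and DAPG. If only gacA phlA protects less and fails to respond to feeding, outside precursor is likely, though I'd still need to measure it in the bark. Friday's summary will say that phlD is dispensable and DAPG remains unresolved.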